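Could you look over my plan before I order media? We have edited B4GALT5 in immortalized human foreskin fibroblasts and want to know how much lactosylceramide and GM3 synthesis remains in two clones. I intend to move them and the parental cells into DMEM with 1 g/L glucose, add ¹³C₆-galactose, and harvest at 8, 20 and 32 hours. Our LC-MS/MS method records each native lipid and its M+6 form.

Order the 4.5 g/L (25 mM) DMEM instead, and add 2.5 mM tracer without starving the cells. Although less glucose should mean less dilution, both low-glucose and glucose-free media are reported to cut incorporation sharply. Galactose is poor fuel for fibroblasts, which may explain why. This is sparsely documented, but you can test it over one day at 0, 5 and 25 mM, holding tracer constant.

Keep your harvest times, but add M+12 for both lipids and sum it with M+6. The tracer also becomes UDP-glucose, so your present method would undercount labeled product at least threefold.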